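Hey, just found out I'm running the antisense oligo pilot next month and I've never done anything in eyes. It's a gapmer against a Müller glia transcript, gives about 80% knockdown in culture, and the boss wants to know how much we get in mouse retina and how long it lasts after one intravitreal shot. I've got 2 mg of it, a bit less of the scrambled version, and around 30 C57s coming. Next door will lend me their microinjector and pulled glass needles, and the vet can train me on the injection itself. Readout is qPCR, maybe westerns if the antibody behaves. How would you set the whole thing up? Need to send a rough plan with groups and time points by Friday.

I'd run a small dose comparison alongside a time course. Give 1 µl per eye in sterile PBS, with gapmer in one eye and the same dose of scrambled in the other. A reasonable main dose is 50 µg.

Use five mice per group: 50 µg collected at 1, 2, 4 and 8 weeks, plus 15 µg collected at 2 weeks. Give three more PBS in one eye and nothing in the other, also for week 2, leaving two spares. That uses about 1.1 mg of each oligo, so check your scrambled stock and load sparingly. If duration matters most, swap week 1 for week 12, since knockdown can last months.

Practise with dye on cadavers, calibrate each needle, and aim behind the large lens. Record reflux, bleeding and lens hits as predefined exclusions.

Snap freeze retinas individually. Run qPCR with two stable reference genes, adding Gfap and Aif1 for gliosis and inflammation, because injection alone can shift Müller transcripts. Expect less knockdown than in culture. Test the antibody on spare retina first, and if it works, extract RNA and protein from the same samples. If 50 µg inflames the eyes, the low dose group tells you whether to step down.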